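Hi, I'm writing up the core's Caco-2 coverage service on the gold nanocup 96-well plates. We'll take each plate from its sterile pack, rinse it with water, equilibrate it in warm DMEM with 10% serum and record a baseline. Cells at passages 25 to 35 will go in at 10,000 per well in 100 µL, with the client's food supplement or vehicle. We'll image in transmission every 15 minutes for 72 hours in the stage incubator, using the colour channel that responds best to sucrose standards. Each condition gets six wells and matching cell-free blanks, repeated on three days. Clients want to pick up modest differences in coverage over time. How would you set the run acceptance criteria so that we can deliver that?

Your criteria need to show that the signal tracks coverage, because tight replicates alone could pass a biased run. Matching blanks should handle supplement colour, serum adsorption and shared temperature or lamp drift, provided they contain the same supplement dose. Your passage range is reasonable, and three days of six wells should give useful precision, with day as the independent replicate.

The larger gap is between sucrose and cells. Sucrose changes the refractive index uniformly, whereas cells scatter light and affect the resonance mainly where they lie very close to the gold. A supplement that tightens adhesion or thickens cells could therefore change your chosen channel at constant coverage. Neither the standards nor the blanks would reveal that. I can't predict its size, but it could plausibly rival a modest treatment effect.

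The same dependence on close contact raises an earlier question: will these cells grip bare gold well enough to give a strong signal? If they don't, tighter limits will only reject more runs.

Which surface works best had to be found by trying it. A washed film of polyethyleneimine (PEI) tends to hold Caco-2 better than serum alone, collagen IV or poly-L-lysine, and 20,000 cells give a steadier signal than 10,000. Not every lab sees the coating benefit, so I would first compare PEI with bare gold at both densities. Apply 50 µL at 100 µg/mL for two hours at 37°C, including in blanks, and wash twice with sterile water before the baseline.

Then derive your limits for vehicle amplitude, blank drift and replicate spread from whichever condition performs best. Require treatment differences to agree with microscopic coverage, which addresses the adhesion ambiguity, and keep a few uncoated wells in case PEI masks a supplement's effect.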